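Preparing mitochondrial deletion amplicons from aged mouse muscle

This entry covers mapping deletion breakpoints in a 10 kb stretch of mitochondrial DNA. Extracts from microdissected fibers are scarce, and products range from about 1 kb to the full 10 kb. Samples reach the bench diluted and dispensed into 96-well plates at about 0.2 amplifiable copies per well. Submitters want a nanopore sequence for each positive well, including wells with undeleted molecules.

A hurried reading of the size range would suggest that short products will crowd out long ones, and would add needless cleanups to every plate. That concern applies when mixed lengths share a reaction. There, four ten-cycle rounds with purification and one-third transfers are worth trying before fractionation. At 0.2 copies per well, about nine in ten positive wells start from one molecule, which has no competitor. Use ordinary nested PCR.

1. Run the outer long-range PCR without interruption, with extension sufficient for 10 kb, because any well may hold an undeleted molecule.
2. Transfer a small aliquot into the inner PCR to obtain enough product. Include blanks, since single-copy work is sensitive to contamination.
3. Screen on a gel and set aside wells with multiple bands, which may have received several templates.
4. Purify, barcode and pool equal molar amounts, using fmol ≈ 1,515 × ng / bp, because equal masses would oversupply short products.
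5. Report one consensus per well. Treat frequencies cautiously, since long templates fail more often even when amplified alone.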